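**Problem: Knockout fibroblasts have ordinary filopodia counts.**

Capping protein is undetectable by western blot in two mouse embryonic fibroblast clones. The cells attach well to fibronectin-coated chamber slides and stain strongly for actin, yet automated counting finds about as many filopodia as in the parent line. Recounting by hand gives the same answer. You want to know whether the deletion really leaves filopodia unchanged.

A filopodia count reflects the surface as well as the genotype. Fibronectin can drive these knockouts toward stress fibers and large focal adhesions, concealing filopodia that appear under weaker adhesion. Recounting cannot reveal them, so change the substrate.

1. Seed both clones and the parent at low density on untreated glass, poly-L-lysine and fibronectin. This is the essential step.
2. Match serum throughout, since adsorbed matrix makes glass stickier. Use the earliest time when every line has attached and parental spreading has leveled off.
3. Apply prewarmed 4% paraformaldehyde for 20 minutes, pipetting gently to retain loose cells.
4. Label with phalloidin and for vinculin, then count from unsaturated confocal projections.
5. Subtract parental from knockout counts on each substrate and compare the differences.

Enlarged adhesions on fibronectin, together with extra filopodia only on the weaker surfaces, indicate masking. Confirm by time-lapse that these projections extend and are not retraction fibers. The size of the increase is not established, so measure it in your line and report it by substrate.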